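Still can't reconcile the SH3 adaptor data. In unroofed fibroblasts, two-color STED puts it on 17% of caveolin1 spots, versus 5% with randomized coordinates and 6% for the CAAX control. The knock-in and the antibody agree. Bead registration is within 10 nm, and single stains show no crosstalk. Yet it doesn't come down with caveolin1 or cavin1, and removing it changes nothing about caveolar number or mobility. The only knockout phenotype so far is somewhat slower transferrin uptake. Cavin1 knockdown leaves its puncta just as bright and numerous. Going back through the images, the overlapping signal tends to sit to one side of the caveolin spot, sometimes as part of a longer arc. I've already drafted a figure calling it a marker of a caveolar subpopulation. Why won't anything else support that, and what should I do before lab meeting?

My best bet is that your adaptor is on clathrin-coated pits or lattices next to caveolae. Slower transferrin uptake points to clathrin, the offset arcs look like pit or lattice rims, and the puncta don't need cavin1. The proximity is probably real, but randomization and CAAX don't account for two structures favoring the same patches of membrane. At STED resolution, a clathrin rim can overlap the neighboring caveola, so 17% could mean either a neighbor or a true subset partner.

Before lab meeting, I'd do the following:

1. Stain unroofed cells for the adaptor, caveolin1 and clathrin heavy chain or AP2 in the same sample. Confocal will do for a first look at caveolin1 if you only have two STED channels. Score caveolae individually, asking whether the arcs outline clathrin, and whether the 17% falls to chance once caveolae within about 100 to 150 nm of a clathrin edge are excluded. That cutoff is a rough guide, so vary it. If you can, run dynamin2 in parallel as a clathrin-associated reference.
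2. In your existing images, measure distances from caveolin centers to the nearest adaptor signal, and compare with cavin1 if available. A coat component should be nearly centered, whereas a neighbor should peak further out, perhaps at 100 nm or more.
3. If clathrin doesn't explain it, try phalloidin or cortactin, since cortical actin is the next likeliest neighbor. A transient association with caveolar necks is less likely. EHD2 staining would help test that, though STED alone can't reliably tell neck from bulb.

Retitle the figure "Adaptor puncta lie adjacent to a subset of caveolae" and present clathrin as the hypothesis. If the staining agrees, follow up with AP2 knockdown or live TIRF of your knock-in with clathrin light chain. If it stays ambiguous, correlate STED with platinum replica electron microscopy.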